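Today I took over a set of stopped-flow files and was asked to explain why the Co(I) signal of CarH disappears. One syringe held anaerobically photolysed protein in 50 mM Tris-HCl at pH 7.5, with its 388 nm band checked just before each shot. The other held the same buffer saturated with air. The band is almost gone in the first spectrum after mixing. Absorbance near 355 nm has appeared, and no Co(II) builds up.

A hasty fit would give a precise half-life for a reaction that was mostly over before the instrument began recording. I can identify the cause, but I can only put a limit on the time.

Does the Tris matter? It matters when CarH sits without oxygen and Co(I) drifts to Co(II) over something like an hour. For that kind of measurement I would compare it with phosphate before assigning a lifetime to the protein.

Here, however, the second syringe was saturated with air. Oxygen takes CarH-bound Co(I) to Co(III) in about a millisecond without accumulating Co(II), which fits both the speed and the new band. The slow loss in Tris contributes nothing appreciable in that interval, and Co(I) was present just before mixing. Phosphate would not protect it from air, so I have no reason to exchange the protein.

I will go ahead with the ordinary interpretation and report oxidation by oxygen to Co(III), largely complete within the dead time. I will include that dead time, the buffer, the pH and the temperature.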